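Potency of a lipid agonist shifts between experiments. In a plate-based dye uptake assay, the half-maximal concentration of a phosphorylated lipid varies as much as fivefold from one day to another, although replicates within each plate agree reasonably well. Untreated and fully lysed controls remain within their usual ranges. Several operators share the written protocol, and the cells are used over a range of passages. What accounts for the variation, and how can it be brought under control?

The likeliest cause is variation in how much lipid reaches the cells, because operators prepare it differently. Phosphorylated lipids dissolve slowly, stick to plastic and can precipitate with calcium or magnesium. Replicates share a dilution series and so agree, while untreated and lysed controls test only the readout.

Use single-use aliquots of one fully dissolved stock, dilute in buffer without divalent ions in low-binding tubes, and specify mixing, temperature and time to addition, ideally under five minutes. Standardise washing too, since residual serum binds lipid, and fix the concentration and lot of any BSA.

If the lipid is farnesyl pyrophosphate, which needs calcium to kill cells but can precipitate with it in the well, addition order may also shift potency. Compare calcium throughout with ten minutes of lipid in calcium-free saline followed by 2 mM CaCl₂, then fix one order and delay for everyone.

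Cell state comes next. Density changes the lipid available per cell, and passage can alter sensitivity. Fix the seeding number and time since plating, and stay within about ten passages from one frozen bank.

To separate these causes, first plot existing log EC50 values against operator, passage and stock age. Then have two operators each prepare a series and test both on early and late passage cells on one plate. A shift that follows the preparer indicates handling, while one that follows the cells indicates biology. If neither appears, compare fresh and old stock for degradation or evaporation.

Thereafter, include a reference curve on every plate. About twofold variation between days is ordinary, and if more persists, report potency relative to that reference.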